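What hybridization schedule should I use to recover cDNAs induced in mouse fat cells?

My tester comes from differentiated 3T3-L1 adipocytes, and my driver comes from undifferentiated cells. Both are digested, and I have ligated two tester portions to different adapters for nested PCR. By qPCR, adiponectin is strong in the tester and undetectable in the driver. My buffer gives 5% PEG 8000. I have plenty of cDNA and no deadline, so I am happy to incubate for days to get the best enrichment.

Use a long first hybridization, and triple the PEG concentration for the second. The extra time is useful only with that increase.

The first step evens out abundances and removes shared sequences, reducing each abundant fragment's single strands to about 1/(kt), where k is the reassociation rate constant and t is elapsed time. The survivors must then pair across your two portions, because exponential amplification requires both adapters. After a long wait they hardly anneal at all unless extra PEG raises their effective concentration. At a steady 5%, going past roughly 18 hours can leave no library, and more cycling may not recover one.

1. In separate tubes, mix 10 ng of each ligated tester with 600 ng of driver in 5 µl of your 5% PEG buffer.
2. Overlay with oil, denature, and hold at 68 °C for about 45 hours.
3. Unite the samples without another denaturation and bring PEG to 15%. The stock volume needed is V × (target − current)/(stock − target), where V is the pooled volume. With 55% stock, that is 10 × (15 − 5)/(55 − 15) = 2.5 µl.
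4. Continue hybridizing for 24 hours.
5. Dilute, fill in the ends, and perform nested suppression PCR.

These timings have a narrow evidence base and will shift with input, complexity, salt and PCR sensitivity. Since you have spare cDNA, try first steps of 8, 18 and 45 hours, each with and without the increase. Varying time alone could wrongly persuade you that long incubations are useless.

Confirm that product forms, then compare each library with starting cDNA by qPCR. Adiponectin should rise, while several abundant and rare shared transcripts should settle at similarly low but detectable levels. Keep the most enriched condition that amplifies dependably. Expect modestly induced genes to benefit less than an on/off marker.

Should the PEG addition prove impractical, use about 8 hours and accept more background.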